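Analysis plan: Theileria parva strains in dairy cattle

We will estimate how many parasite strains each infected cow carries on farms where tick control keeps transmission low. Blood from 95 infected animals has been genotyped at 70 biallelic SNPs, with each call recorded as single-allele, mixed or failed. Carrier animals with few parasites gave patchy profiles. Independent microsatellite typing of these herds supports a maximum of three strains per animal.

Strain numbers will be fitted with THE REAL McCOIL's categorical method, using maxCOI = 3 and M0 = 2. We will avoid a roomy limit because, where transmission is low, it can assign many strains to single-strain samples lacking any mixed calls. Profiles rich in failed or minor-allele calls are most vulnerable.

This behaviour is known from malaria simulations, so we will check it in cattle by refitting under other limits and starting values. Unmixed profiles whose estimates jump will be flagged as artifacts. The limit will rise if animals reaching it show heterozygosity supporting additional strains.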